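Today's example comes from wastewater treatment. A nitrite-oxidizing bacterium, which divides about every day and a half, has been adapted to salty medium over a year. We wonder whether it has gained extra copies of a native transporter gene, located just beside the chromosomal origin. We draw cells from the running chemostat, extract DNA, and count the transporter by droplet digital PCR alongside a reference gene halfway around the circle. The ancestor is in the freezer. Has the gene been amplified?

Begin by growing that ancestor at the same rate and running the identical assay. You need to see what one copy reads, because it may be around one and a half. Why? Chemostat cells keep replicating, and a gene beside the origin is doubled long before one at the terminus. Their ratio is two raised to the power of replication time over doubling time. You might object that these cells divide very slowly. But their forks may crawl too, and a speed borrowed from another organism cannot tell you. We have few such measurements, so make your own.

Next, choose a single-copy neighbor within about ten kilobases of the transporter. For each assay, take minus the natural logarithm of the negative droplet fraction, then divide transporter by neighbor. Do this in replicate cultures of both strains. An excess over the ancestor points to amplification.

Finally, compare neighbor with distant reference in each extract. Similar elevation in both strains points to position. If it is higher only in the adapted strain, sequence the region, because a duplication could include your neighbor.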